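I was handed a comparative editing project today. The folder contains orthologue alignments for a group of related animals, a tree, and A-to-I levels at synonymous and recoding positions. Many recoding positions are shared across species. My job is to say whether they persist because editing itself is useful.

I'm tempted to write off edits that recreate ancestral residues. But useful editing needs both variants tolerated, so it would turn up there too. I'll keep them and ask whether G takes over as often as compensation demands.

A lineage that fixed G shows no editing, so my tested descendant must stay out of editing calls and conservation filters. I'll require two other edited species, at least one descended from the ancestor.

How many sites must favour G? I need recoding and synonymous counts above 10% editing, N and S, and below 5%, Nw and Sw. Assuming weak sites favour A and stronger unwanted editing is purged no less efficiently, NA = S × Nw/Sw caps those favouring A. With matched background nonsynonymous and synonymous A-to-G rates, my floor is NA × RN + (N − NA) × RS substitutions.

I'll simulate that with normally distributed rates and Poisson counts. If totals rarely fall as low as mine, that supports adaptation without naming sites. Other labs disagree, so I'll change the species, then separately the calling rule.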